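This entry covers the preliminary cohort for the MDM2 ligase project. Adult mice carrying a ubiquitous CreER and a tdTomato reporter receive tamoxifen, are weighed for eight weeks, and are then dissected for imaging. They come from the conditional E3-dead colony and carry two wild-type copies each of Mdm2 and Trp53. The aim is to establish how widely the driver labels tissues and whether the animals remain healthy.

Intraperitoneal tamoxifen in oil can mislead when the induced allele primes p53, because the combination can damage the gut and mimic a lethal genotype. These animals have normal Mdm2 and switch on only a fluorescent protein. Use the ordinary intraperitoneal procedure.

1. Match ear marks to genotyping records, because the colony also produces conditional mutants.
2. Record starting weights, which provide the reference for humane endpoints.
3. Dissolve tamoxifen in corn oil at 20 mg/mL and shield it from light, which degrades it.
4. Inject intraperitoneally on the approved schedule. Divide dose by concentration to obtain the volume, so that 2 mg takes 100 µL. Nothing in this genotype calls for a route comparison.
5. Dose Cre-negative littermates identically and keep some oil-only Cre carriers. The former help separate drug effects from Cre effects, and the latter reveal labeling without tamoxifen.
6. Weigh daily through dosing and the following week, then weekly, since tamoxifen itself can cause a passing dip.
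7. Score labeling separately in each organ, because recombination efficiency varies among tissues.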